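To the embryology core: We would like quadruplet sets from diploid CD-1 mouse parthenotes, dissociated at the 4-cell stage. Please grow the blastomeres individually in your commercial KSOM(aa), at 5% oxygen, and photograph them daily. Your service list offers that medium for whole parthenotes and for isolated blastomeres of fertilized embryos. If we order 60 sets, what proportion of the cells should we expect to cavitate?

Thank you for the request. It joins two procedures that we offer separately, and a medium's record with each doesn't establish its performance with the two together. Embryos may cope with either departure from normal development and still stall when given both.

If activation and dissociation interact like that, quoting either service's rate would overpromise, and you might mistake a culture problem for a limit on the cells' potential.

We have reason to check. Blastomeres separated from 2-cell mouse parthenotes can largely fail in KSOM(aa) that supports both intact parthenotes and split fertilized embryos. The cause is unknown, and the evidence concerns B6C3F1 oocytes, homemade medium and atmospheric oxygen. Your strain, stage, medium source and gas all differ, which makes your outcome uncertain without making it safe.

We suggest starting with SAGE 1-Step, one of the single-step human IVF media that work for 2-cell halves. We would compare it with our KSOM(aa), using about 25 dissociated parthenotes each from shared activations, with both routine groups alongside. We can then quote a rate from your own material and settle the order size.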